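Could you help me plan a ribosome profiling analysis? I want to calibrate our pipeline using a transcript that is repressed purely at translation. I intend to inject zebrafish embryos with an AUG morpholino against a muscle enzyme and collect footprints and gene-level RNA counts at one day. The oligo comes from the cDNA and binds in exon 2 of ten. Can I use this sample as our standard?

Test splicing before adopting this standard. Morpholinos within internal exons can cause skipping, even over the AUG, and gene-level counts can hide the missing exon.

Confirm the genomic position. At your profiling dose, run RT-PCR from exon 1 to exon 3 for skipping, and across neighbouring introns for retention. Use DNase, omit reverse transcriptase from one reaction, and compare with control-injected siblings. Measure normal message against a reference too, since faulty transcripts can decay. If abnormal RNA is enriched or normal message drops, choose another standard.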